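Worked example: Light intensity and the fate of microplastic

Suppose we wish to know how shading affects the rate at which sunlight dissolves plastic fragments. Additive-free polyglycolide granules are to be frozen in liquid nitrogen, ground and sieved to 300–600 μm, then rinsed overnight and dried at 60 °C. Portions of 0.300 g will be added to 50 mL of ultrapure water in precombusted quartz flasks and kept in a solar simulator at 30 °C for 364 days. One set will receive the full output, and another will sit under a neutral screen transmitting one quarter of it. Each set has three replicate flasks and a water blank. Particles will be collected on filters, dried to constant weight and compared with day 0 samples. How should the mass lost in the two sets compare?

The two sets should lose similar amounts, probably most of the starting 0.300 g, with nothing like a fourfold difference.

Polyglycolide is a polyester that hydrolyses readily without light, which is why it is used in absorbable sutures. At body temperature it loses strength within weeks and most of its mass within months. The process is slower at 30 °C, but a year is long enough for extensive conversion to soluble glycolic acid and short oligomers, perhaps leaving some crystalline residue. The acid also accumulates in the unbuffered water and can catalyse further cleavage.

Meanwhile, the additive-free polymer absorbs very little at solar wavelengths. Any photochemical contribution will be small beside hydrolysis, which proceeds equally in both sets. Similar final masses would therefore say little about how shading affects photodegradation, and neither the water blanks nor the day 0 samples would reveal the cause of the loss.

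To study shading, use a polymer that resists hydrolysis, such as polypropylene, add dark flasks containing plastic at the same temperature, and sample at several times.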